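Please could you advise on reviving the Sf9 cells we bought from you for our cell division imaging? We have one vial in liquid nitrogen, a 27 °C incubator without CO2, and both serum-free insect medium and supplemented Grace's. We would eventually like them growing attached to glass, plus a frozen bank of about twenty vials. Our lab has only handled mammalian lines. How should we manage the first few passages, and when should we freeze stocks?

Start them as an attached culture in the medium they were frozen in (check the vial's data sheet), and freeze as soon as they are growing steadily, usually at passage three to five. Your incubator is right, as neither medium needs CO2.

1. Thaw quickly, removing the vial from the water bath while a little ice remains. Dilute into room temperature medium and seed T25 flasks at roughly 2 to 5 million cells each. Grace's needs 10% FBS, which "supplemented" often does not include.
2. Let them attach for 45 to 60 minutes, then replace the medium to remove DMSO. Change it again the next day, and then every three days until they need splitting.
3. Passage at 80 to 90% confluence by streaming medium over the cells, without trypsin. Split 1:2 or 1:3 at first, as sparse cultures lag, then up to 1:5. Round, loosely attached cells are normal.
4. Bank when they double every 24 to 30 hours or so and viability exceeds 90%. Twenty vials at 10 million cells each will take roughly ten T175 flasks. Alternatively, grow 100 to 150 mL in serum-free suspension at about 130 rpm and harvest at 2 million cells per mL.
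5. Freeze serum-free cells in equal parts fresh and conditioned medium with 7.5% DMSO, or Grace's cultures in medium with 10 to 20% FBS and 10% DMSO. Cool at 1 °C per minute to minus 80 °C, and transfer to nitrogen the next day.
6. Test for mycoplasma and thaw one vial before retiring the culture.

For imaging, allow an hour or more to attach to clean glass. If they drift, coat with poly-L-lysine or concanavalin A, checking that cytokinesis still completes. Keep the stage at 27 °C, since a chamber left at 37 °C will heat shock them.

With only one vial, freeze two or three insurance vials at the first healthy expansion, and postpone any change of medium until then.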